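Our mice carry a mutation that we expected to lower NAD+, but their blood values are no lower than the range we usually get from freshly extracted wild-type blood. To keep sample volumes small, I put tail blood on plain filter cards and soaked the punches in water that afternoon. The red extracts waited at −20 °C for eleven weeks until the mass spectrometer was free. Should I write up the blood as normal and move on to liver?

A value obtained this way reflects two opposing changes. NAD+ is lost on the paper, and then it can increase about two- to threefold in the frozen water extract, probably because surviving enzymes convert related metabolites. The red colour shows that protein came through. A mouse with half the normal concentration could therefore read as normal, so your blood question remains open.

Adding solvent now cannot reverse this, and the increase is too variable to divide out.

1. Sample mutants and wild-type littermates together on guanidinium-coated cards. Keep the dried cards at 4 °C and extract them soon afterwards.
2. Use water containing labelled internal standard, then either run the extracts straight away or bring them to 67% acetonitrile before freezing.
3. Assess stored cards and stored extracts separately in both genotypes, over your real delays. Require 100 × stored / initial concentration to fall within 85–115%.
4. Confirm agreement with paired liquid blood extracted immediately.

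Those checks matter because the effect is known from sparse human data, and its size in mice may differ.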